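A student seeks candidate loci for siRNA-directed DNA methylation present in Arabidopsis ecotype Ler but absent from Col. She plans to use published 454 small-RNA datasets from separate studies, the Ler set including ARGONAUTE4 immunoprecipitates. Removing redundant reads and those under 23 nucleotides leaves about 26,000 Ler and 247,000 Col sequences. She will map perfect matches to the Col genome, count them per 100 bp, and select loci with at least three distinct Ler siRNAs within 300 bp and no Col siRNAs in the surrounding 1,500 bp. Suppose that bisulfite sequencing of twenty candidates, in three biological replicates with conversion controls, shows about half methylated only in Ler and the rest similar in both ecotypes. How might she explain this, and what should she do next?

The first question is whether three Ler siRNAs and none in Col could simply reflect sampling. The direction of the comparison is protective, because the Col set is about 9.5 times larger. A locus equally represented in both libraries and yielding three Ler sequences would be expected to yield very roughly 28 in Col, although removing duplicates and selecting on Ler counts lower that figure. Absence is also required across a window five times wider. ARGONAUTE4 enrichment or tissue differences would need to favour a locus by around tenfold to make a zero commonplace. That may happen at some loci, but ARGONAUTE4 enriches for the relevant class of siRNA, and independent confirmation at half the candidates is far more than arbitrary loci should give.

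The remaining candidates need not all have the same explanation. Where both ecotypes are methylated, Col may maintain CG or CHG methylation without siRNAs, or make siRNAs in tissues that were not sampled. Where neither is methylated, the siRNAs may be insufficient, lack a scaffold transcript, or originate from a related copy elsewhere in Ler. Mapping to Col can misplace such reads, but this does not undermine differences confirmed at the locus itself.

The likeliest reading is that the screen worked, with a useful yield of about 50%, and that siRNA presence predicts methylation imperfectly. She should separate the other loci into methylated and unmethylated groups, examine CG, CHG and CHH separately, and concentrate on the roughly ten confirmed loci. Small-RNA blots or sequencing from matched tissues should verify Ler-specific 24-nucleotide siRNAs, and comparing the two genomic sequences will reveal any transposon insertions or repeats that could trigger them. Loss of non-CG methylation in a Ler-background ago4 or other pathway mutant would establish dependence on the pathway. Nearby gene expression and reciprocal crosses can then address function and inheritance.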